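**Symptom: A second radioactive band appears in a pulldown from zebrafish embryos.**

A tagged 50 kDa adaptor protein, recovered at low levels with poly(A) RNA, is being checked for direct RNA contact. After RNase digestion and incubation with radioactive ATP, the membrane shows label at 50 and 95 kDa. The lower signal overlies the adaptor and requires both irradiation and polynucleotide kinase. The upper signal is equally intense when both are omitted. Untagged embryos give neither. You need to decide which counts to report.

**Action:** The usual first move is to exclude the extra band and measure at the predicted mass. Go ahead with it. A displaced band needs separate scoring as a possible minor RNA-binding form when its label requires UV and overlies a tag-reactive species. This one labels fully without irradiation or added kinase, so it does not represent crosslinked RNA. Protein phosphorylation by a co-purifying kinase is a likely source.

Report the background-subtracted 50 kDa counts relative to that band's unsaturated tag signal, and show the omission controls alongside.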